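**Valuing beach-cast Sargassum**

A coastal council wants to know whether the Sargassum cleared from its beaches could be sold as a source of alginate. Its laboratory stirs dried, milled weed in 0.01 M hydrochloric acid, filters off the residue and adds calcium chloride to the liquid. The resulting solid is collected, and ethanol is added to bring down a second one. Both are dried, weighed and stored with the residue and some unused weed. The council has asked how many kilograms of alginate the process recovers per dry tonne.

The answer requires sugar analysis, because calcium precipitates more than alginate. Very dilute acid releases fucoidan while leaving most alginate in the cell wall. The calcium solid can therefore hold more fucose than mannuronic acid, and its weight may overstate alginate severalfold, possibly tenfold or more. Some dissolved alginate can also pass into the ethanol solid.

1. Obtain dry masses for the starting weed, the residue and both precipitates, washing the precipitates before their final drying. State whether the weed was raw or pretreated.
2. Hydrolyse a weighed portion of each in 72% sulfuric acid at 30 °C for one hour, then dilute to 4% and heat at 121 °C for one hour. Treat a known alginate identically to estimate uronic acid recovery.
3. By anion-exchange chromatography, measure mannuronic and guluronic acids for alginate, fucose for fucoidan and glucose for laminarin. Glucose in the weed and residue also comes from cellulose. Determine ash separately.
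4. Divide each uronic acid mass fraction by its recovery, add the two, and multiply by 0.907 to convert free acids to polymer. This is the alginate fraction.
5. Calculate yield (%) as 100 × precipitate mass × alginate fraction ÷ dry weed mass, separately for each solid. Multiply by ten for kilograms per tonne.
6. For every sugar, calculate the amount released as starting mass × starting fraction − residue mass × residue fraction. The two solids together should contain no more than this.

Name each solid according to the sugars found in it. Until then, the first is "CaCl₂-precipitated solids, alginate content undetermined", and its weight should not be compared with purified alginate yields.

Evidence for the size of the error is thin and comes from kelp. Retained salts, uncounted guluronate and hydrolysis losses may exaggerate it, so measure it in the Sargassum itself and apply no borrowed correction factor.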